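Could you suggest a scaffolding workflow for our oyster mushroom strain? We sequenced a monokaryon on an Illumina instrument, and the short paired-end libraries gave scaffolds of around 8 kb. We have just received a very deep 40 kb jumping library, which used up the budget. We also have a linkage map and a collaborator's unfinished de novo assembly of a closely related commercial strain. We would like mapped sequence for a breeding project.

Hold the jumping library until your scaffolds are longer. Its inserts are five times their length, so pairs usually leap over several neighbors. Adjacent scaffolds can end up in different chains that cover the same region, each padded with gaps where the others belong. Depth does not shorten the jumps, and scatter in insert size can rival a whole scaffold, so do not count on software to recover local order.

Your collaborator's assembly can provide the intermediate links at no sequencing cost, since it will mostly be broken in different places.

1. Finish using your short libraries, smallest inserts first. Require at least two supporting observations for every join, here and below.
2. Check the other strain's marker order against your linkage map. If it is substantially rearranged, find another relative or wait until you can make mate pairs of intermediate size.
3. Align the assemblies, choosing an identity cutoff from their divergence in single-copy regions. Chain good hits into unique anchors by dynamic programming, tolerating small gaps at polymorphic repeats.
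4. Join your scaffolds wherever they anchor consecutively on one scaffold of the other strain. This is the decisive step. Adopt order, orientation and rough gap lengths, but leave its bases out so that strain differences stay real.
5. Once the joined pieces approach 40 kb, add the jumping pairs, and then place the results on the map.
6. Estimate genome size from your original scaffolds and unassembled reads, because borrowed gaps describe the other strain. A final span far above that estimate points to interleaving.
7. Plot genetic against physical positions, count full-length transcripts that align intact to mapped sequence, and confirm that the leftovers contain few genes.

The approach has had little validation in settings like yours, and it can mask true rearrangements, so inspect any borrowed join that the map contradicts.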